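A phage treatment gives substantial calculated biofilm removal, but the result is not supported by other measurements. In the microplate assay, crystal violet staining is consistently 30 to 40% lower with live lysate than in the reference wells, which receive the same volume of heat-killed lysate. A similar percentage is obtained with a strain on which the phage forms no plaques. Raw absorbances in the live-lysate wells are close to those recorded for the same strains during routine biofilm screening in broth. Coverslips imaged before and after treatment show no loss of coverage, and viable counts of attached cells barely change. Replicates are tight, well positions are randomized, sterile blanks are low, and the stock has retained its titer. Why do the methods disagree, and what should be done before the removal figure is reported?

The heat-killed lysate is probably raising the reference signal, which makes unchanged biofilm look reduced. Live-lysate wells match routine broth values, and the effect persists on a nonplaquing strain, so the imaging and counts are likely right that little is removed. Heated lysate may stimulate biofilm formation or deposit stainable aggregates. This doesn't happen in every system, so check it in yours.

Run untreated, plain-medium, live-lysate and heated-lysate wells on one plate, each with and without bacteria, plus buffer wells if your stock is in buffer. Include heated and unheated phage-free host lysate. Extra staining without cells indicates deposits, which plain sterile blanks would miss. An increase only with cells suggests stimulation or trapped debris.

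Withhold the 30 to 40% figure and recalculate against wells given an equal volume of plain medium, reporting the heated lysate as a separate treatment. Buffer or phage-free ultrafiltrate can also serve as the reference, after confirming that it behaves like plain medium. If the difference disappears, report no detectable removal under these conditions.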